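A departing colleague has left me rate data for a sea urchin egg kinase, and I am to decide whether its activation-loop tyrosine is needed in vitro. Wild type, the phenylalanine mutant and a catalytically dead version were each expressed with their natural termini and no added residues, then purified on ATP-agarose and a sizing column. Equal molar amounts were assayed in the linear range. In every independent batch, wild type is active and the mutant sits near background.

I can use the usual calculation here. Had these been GST fusions, I would have checked MBP and tag-free versions before believing the loss, because one tag can disable a mutant while sparing wild type. These proteins were made with no added residues, which removes that explanation.

For each batch I will calculate (mutant rate − dead rate) / (wild-type rate − dead rate), then summarize the spread. Provided the values stay near zero, I will record the tyrosine as required in vitro, as judged by phenylalanine substitution.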